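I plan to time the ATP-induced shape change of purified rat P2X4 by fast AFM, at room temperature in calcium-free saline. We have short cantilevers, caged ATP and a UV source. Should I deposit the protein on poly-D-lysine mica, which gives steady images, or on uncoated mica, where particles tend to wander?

You are choosing how tightly to hold the very thing whose motion you want to time. An attachment strong enough to stop a molecule sliding may also stop its parts rearranging, and a charged support may capture an oppositely charged trigger.

Here the positive coating could both pin the subunits and bind ATP. Neither mechanism is established, but on poly-D-lysine you should expect to need 1 mM ATP and several minutes or more. You could report that as the speed of a receptor that can respond within seconds.

Take the uncoated mica, since polylysine appears to impair the response. Cover a freshly cleaved sheet with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into imaging buffer, and adsorb the protein for about 30 minutes. Rinse gently, add 200 µM caged ATP, record a baseline, and uncage while scanning at two frames per second. Let the particles wander, find them in each frame, and average about ten per time point.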